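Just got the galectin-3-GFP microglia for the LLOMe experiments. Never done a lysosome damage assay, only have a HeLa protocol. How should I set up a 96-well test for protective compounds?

Start with an LLOMe dose and time pilot, because microglia often respond and die at lower doses than HeLa. Seed about 10,000 to 15,000 cells per well in a black imaging plate with their usual coating, filling the outer wells with PBS. Next day, try 0, 0.1, 0.25, 0.5 and 1 mM for 30, 60 and 120 minutes in triplicate, using single-use LLOMe aliquots.

Fix in 4% paraformaldehyde for 15 minutes, add Hoechst and image six to nine fields at 20x or 40x. If responders form many distinct puncta, score the percentage of GFP-positive cells with at least three, adjusting that cutoff against untreated wells. If they form just one or two large clusters, counts may miss partial protection, so use total punctum area per cell and punctum-to-cytoplasm intensity, checking that these track LLOMe dose. Choose a condition giving 60 to 70% responding cells with little cell loss.

For the test, pretreat with compounds for an hour at 1 and 10 µM in triplicate and keep them present during LLOMe, with matched DMSO around 0.1%. Give each plate six wells each of vehicle, LLOMe alone and LLOMe after 20 µM E-64d, your protection control. Always count nuclei, since losing damaged cells looks like protection.

LLOMe needs lysosomal accumulation and cathepsin C processing, so weak bases and cathepsin inhibitors can score simply by preventing its activation. Check hits alone with LysoTracker, then confirm with a dose response and a different insult, such as silica. If you're interested in recovery, add compounds after LLOMe washout instead.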